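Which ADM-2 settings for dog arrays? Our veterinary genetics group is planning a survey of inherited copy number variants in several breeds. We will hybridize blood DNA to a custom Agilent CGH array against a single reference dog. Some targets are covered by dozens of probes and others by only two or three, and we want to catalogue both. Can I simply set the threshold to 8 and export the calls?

Start at 6. The score behaves roughly like absolute mean log2 ratio × √(probe count) / noise, so a short, real variant can fail at 8 while a long, shallow artifact passes.

On one custom design used in human patients, the stricter setting loses about half the true calls, mostly those covering two to five probes. That counts unvalidated database matches as true, although confirmed variants are lost as well. The trade-off is not established for your dog array, so treat it as something to check for.

1. Aim for a derivative log ratio spread of 0.2 or less. At 0.3 or more, repeat with fresh or repurified DNA. These limits are workable, though not proven best.

2. Run ADM-2 at 6. Leave out Fuzzy Zero, which also removes true calls.

3. Keep intervals having at least two probes and an absolute mean log2 ratio above 0.3.

4. Require at least a third of their probes, or two in a three-probe call, above +0.5 for gains or below −0.8 for losses. In the human setting this retains about nine in ten true calls and removes about half the false ones.

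5. Inspect every profile, including rejected calls and uncalled stretches. With a second trained reader, grade candidates as likely, possible or unlikely.

6. Confirm reportable variants independently, for example by qPCR, because false calls can survive both filtering and inspection.

Before processing the whole survey, take typical-quality dog arrays containing about ten confirmed variants of two to five probes, found without relying on threshold 8. Call them at both thresholds, with and without the filter. This reveals what each setting misses, though not why.

If confirmed variants fail the filter, use it only to prioritize inspection. Adopt 8 if it recovers every variant that 6 does, and otherwise run the survey at 6.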